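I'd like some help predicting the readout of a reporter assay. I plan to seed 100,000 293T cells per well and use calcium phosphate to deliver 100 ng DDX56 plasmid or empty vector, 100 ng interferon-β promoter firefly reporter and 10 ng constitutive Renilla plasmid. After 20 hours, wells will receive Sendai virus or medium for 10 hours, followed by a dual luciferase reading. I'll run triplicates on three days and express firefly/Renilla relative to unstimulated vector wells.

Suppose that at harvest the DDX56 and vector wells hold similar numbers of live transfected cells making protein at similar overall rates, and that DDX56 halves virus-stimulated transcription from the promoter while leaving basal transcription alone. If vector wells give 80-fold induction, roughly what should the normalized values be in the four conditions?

Halving stimulated transcription should take an 80-fold signal down to about 40, with the baseline unchanged. Toxicity from DDX56 overexpression could also lower the response if it killed transfected cells or depressed translation. However, you have specified similar numbers of live transfected cells and similar protein synthesis, so neither applies. Renilla should be comparable between DDX56 and vector wells, and the ratio should follow promoter activity.

Expect roughly 1 for vector with medium, 1 for DDX56 with medium, 80 for vector with Sendai virus and 40 for DDX56 with Sendai virus.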